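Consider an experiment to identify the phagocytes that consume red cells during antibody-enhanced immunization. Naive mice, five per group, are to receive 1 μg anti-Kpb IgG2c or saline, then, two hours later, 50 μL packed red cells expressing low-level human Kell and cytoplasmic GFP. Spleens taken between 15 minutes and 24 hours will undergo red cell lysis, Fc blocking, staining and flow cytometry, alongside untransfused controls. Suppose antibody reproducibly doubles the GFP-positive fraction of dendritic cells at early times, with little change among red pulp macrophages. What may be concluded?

My cytometer reports green fluorescence travelling with a cell, so I first ask whether antibody could double that without any extra ingestion. Opsonized red cells might simply stick to dendritic cells. However, lysis should burst most exposed red cells and release their soluble GFP, while sparing engulfed ones. Adhesion alone should therefore leave little signal, although imaging or surface Ter119 staining would confirm this.

What could hide uptake? Red pulp macrophages are strongly autofluorescent, and acidic phagosomes extinguish GFP. Untransfused controls set the background but cannot restore lost signal. Early sampling helps, though a positive fraction also misses extra meals taken by already positive cells. I would read the flat macrophage result cautiously.

Could GFP, being foreign, distort the response? It is present in both arms and hidden inside the cells, and naive mice cannot mount an adaptive response to it within these early hours. It cannot plausibly explain the doubling.

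I would conclude that anti-Kpb increases early uptake of transfused red cells by splenic dendritic cells, with no comparable detectable increase in the fraction of red pulp macrophages involved. Macrophages may still consume most of the cells, and whether dendritic cell uptake causes enhanced immunization needs a separate functional test.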